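Damage can take away the label by which I recognise a cell. In healthy zebrafish retina, a macrophage reporter lights essentially every immune cell, yet after injury many apparent macrophages lack it. Perhaps newcomers are slow to express it, or activated cells turn it down.

My other reading concerned probes that identify T cells by binding their receptors. In tumours, these can find fewer cells than a functional test does, probably because impaired cells bind them poorly. The mechanisms may differ, but both counts fail in disturbed tissue.

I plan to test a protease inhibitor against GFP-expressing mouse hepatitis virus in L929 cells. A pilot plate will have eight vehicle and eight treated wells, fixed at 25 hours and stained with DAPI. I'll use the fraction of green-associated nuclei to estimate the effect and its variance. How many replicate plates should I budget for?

That calculation rests on a label surviving injury, and where labels fail, the hardest-hit cells drop out. My GFP corresponds to the fish reporter and the receptor probe. By about 24 hours, some dying syncytia are still attached but no longer green, so I would call their nuclei uninfected. Vehicle wells will probably lose most. I could underestimate the effect and budget for needless plates, all sharing the same bias.

Before choosing a number, I'll locate the GFP peak and fix at or just before it. I'll detect syncytia as DAPI clusters, checking the settings against hand-marked examples and equally dense uninfected wells. I'll report them with GFP area and cell number. Then I'll repeat the pilot on separate days, and base replication on the fraction of nuclei in either a green region or a syncytium, counting each once.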